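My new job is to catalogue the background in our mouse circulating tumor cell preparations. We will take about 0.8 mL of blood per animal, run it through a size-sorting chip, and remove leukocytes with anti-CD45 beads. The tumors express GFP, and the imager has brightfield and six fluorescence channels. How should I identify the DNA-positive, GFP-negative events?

My first impulse is to order more lineage antibodies. But what does it take to reach this product? An object need only be big enough and offer the beads nothing to grip. Anything stripped of its outer membrane could meet both conditions, and would be invisible to further surface antibodies too.

A bare nucleus fits that description. In human blood enriched this way, bare nuclei can be the leading background class, well ahead of erythroblasts. Mouse nuclei may sort differently, so I can only suspect the same here. If it holds, I'd either overcall erythroblasts or leave much of the catalogue blank.

I'll give nuclei their own stain, fluorescent concanavalin A, which binds nuclear envelope glycans. It can bind cell surfaces too, so I'll first titrate it on intact mouse cells and deliberately isolated nuclei. Alongside it go CD45, CD41 and TER-119, in place of human glycophorin A. The equivalent human classes can cover over 90% of background, but I'll measure my own coverage. I'll score lectin-positive, lineage-negative events as bare nuclei, and check in brightfield that they really lack cytoplasm.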